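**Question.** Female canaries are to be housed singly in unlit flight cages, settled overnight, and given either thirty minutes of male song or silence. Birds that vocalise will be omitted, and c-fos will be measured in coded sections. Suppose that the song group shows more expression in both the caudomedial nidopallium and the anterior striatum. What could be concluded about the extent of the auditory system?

**Model answer.** The groups may differ in behaviour as well as stimulation, and the marker cannot say which drove it. Any score with two sources can be high for the unintended reason. In aligning microscope images, for example, a patch mixing tissue and bare glass can beat the true location, because the matching score counts tissue lying on glass as agreement.

Here, movement could add expression to the song group and enlarge the apparent auditory system. Playback can make half or more of zebra finches hop despite darkness, and hopping itself induces ZENK, another activity gene, around the song nuclei, including in the anterior striatum. In canaries this is a suspicion to test. The nidopallial result fits known auditory anatomy, but the striatal result remains ambiguous.

To resolve it, pilot under infrared video and divide the required group size by the fraction staying awake, silent and still. Count movements blind during the session and the previous hour, and apply one preset cutoff, derived from resting controls, to both groups. Call the striatum hearing-responsive only if its excess persists among still birds.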